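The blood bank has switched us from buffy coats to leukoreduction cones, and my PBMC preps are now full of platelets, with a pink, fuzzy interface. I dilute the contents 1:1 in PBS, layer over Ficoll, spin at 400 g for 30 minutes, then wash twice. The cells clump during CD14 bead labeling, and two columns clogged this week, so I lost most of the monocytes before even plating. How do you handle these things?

Your 1:1 dilution is probably overloading the gradient. A cone packs around a billion leukocytes and plenty of platelets into about 10 mL, and carried-over platelets stick to monocytes and clump them. I'd change the prep as follows.

1. Drain and flush the cone with room-temperature, calcium- and magnesium-free PBS containing 2 mM EDTA, bringing it to 100 to 140 mL.
2. Divide this over four tubes, each with 15 mL of Ficoll. Spin at 400 g for 30 to 35 minutes at 20°C with the brake off.
3. Aspirate most of the platelet-rich upper layer before collecting the interface. Wash once in plenty of PBS/EDTA at 300 g for 10 minutes.
4. Wash two or three more times at 150 to 200 g for 10 to 15 minutes at room temperature, until the supernatant is nearly clear. These slow spins leave platelets suspended, but the pellets are loose, so aspirate rather than pour.
5. Count, then label only what you need in cold, degassed PBS with 0.5% BSA and 2 mM EDTA, scaling the beads to cell number. Expect roughly 10 to 20% monocytes.
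6. Pass the cells through a 30 µm filter just before loading. If you use LS columns, each holds about 100 million labeled cells, so a whole cone may need two or three.

Look at a drop under the microscope before adding beads. Many free platelets call for another slow wash. Stringy clumps suggest DNA from dead cells, especially in cones held overnight. For those, use DNase I at 100 µg/mL for 15 minutes in EDTA-free buffer containing calcium and magnesium, then wash and filter.

A slightly pink pellet is harmless, while a red one warrants five minutes of ammonium chloride lysis. If another column clogs, recover the liquid above it, take it off the magnet and plunge buffer through. You can often rescue the monocytes by filtering everything onto a fresh column.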